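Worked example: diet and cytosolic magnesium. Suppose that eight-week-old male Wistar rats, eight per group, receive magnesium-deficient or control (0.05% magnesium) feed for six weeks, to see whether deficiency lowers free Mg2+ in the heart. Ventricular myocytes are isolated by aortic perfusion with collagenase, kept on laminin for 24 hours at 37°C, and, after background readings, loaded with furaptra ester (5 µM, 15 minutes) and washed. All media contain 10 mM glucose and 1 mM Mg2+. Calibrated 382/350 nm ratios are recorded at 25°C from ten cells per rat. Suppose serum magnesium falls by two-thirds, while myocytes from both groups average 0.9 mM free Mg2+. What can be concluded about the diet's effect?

The obvious reading is that the heart defends its free Mg2+ despite the fall in serum. However, cells from both groups spent a day in 1 mM Mg2+, several times the deficient rats' serum level. Magnesium crosses the membrane slowly, so a brief exposure would matter little, but depleted myocytes can refill over hours. Even a net rise of roughly 0.01 mM per hour would erase a 0.2 mM deficit in that time. Both groups could therefore read 0.9 mM whether or not they differed in life, and the diet's effect remains unknown. Repeat the measurement promptly after isolation, using solutions matched to each group's serum ionised magnesium.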